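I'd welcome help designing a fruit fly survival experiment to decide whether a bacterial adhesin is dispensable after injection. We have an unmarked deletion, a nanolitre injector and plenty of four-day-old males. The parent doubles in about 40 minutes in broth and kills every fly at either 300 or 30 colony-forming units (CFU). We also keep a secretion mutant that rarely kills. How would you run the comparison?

Your parent gives the same final toll across a tenfold range of input. Where a system has that much to spare, a real loss may barely touch the result. Pharmacologists meet this with US28, a receptor that signals strongly even when too scarce to see on a blot, probably because a trace nearly saturates its pathway. Your bacteria correspond to the receptor, and death to its signal. A mildly handicapped deletion would probably still overpower the flies, and you'd write off the adhesin.

Even 30 CFU can hide attenuation that appears at 10, and picking up the secretion mutant wouldn't make a negative trustworthy. Find the dose at which the parent kills 90–95%, starting near 10 CFU, and test both strains there and threefold higher. Use over 50 flies per group, plate the inocula, score for four days and repeat with fresh cultures. Compare against the concurrent parent by log-rank test, and withhold "dispensable" unless the curves also match at the lower dose.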